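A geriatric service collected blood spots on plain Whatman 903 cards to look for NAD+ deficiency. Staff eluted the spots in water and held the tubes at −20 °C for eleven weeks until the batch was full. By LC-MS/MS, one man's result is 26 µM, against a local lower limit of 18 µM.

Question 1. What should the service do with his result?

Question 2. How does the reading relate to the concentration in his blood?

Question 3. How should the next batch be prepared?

Answer 1. Mark it inconclusive and sample him again, because it cannot exclude deficiency.

Answer 2. The reading is roughly his true concentration × the fraction retained and recovered × the change during eluate storage. NAD+ falls on paper but can double or more in frozen water eluates, probably through surviving enzymes. Hypothetically, 15 µM × 0.7 × 2.5 gives 26 µM. The increase is too variable to divide out.

Answer 3. Mix each eluate with two volumes of acetonitrile before freezing, or collect on guanidinium-coated cards. Evidence is limited, so compare fresh and stored aliquots.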